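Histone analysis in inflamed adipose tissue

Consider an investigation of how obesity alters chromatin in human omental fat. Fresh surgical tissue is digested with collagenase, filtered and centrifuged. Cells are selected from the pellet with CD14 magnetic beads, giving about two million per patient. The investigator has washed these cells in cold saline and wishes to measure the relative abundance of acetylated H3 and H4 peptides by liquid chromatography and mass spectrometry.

The choice of preparation depends on the cell being extracted. Mature adipocytes, which float after digestion, consist almost wholly of lipid and can lose much of their histone during nuclear isolation. They are better disrupted directly in 0.33 M sulfuric acid, with the oil removed later. The cells in this example were selected from the pellet and are chiefly macrophages and monocytes. They sediment normally and have a protein-rich cytoplasm, so the conventional route through isolated nuclei is appropriate.

All steps before drying are performed on ice or at 4°C.

1. Prepare a lysis buffer of 10 mM Tris-HCl at pH 8.0, 1 mM KCl, 1.5 mM MgCl₂ and 1 mM dithiothreitol. Add protease inhibitors and 10 mM sodium butyrate just before use. Macrophages are rich in proteases, and butyrate limits deacetylation.
2. Collect the cells at 300 × g for 10 minutes. Suspend them in 400 µL of buffer and rotate for 30 minutes. Confirm under the microscope that nuclei have been released.
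3. Sediment the nuclei at 10,000 × g for 10 minutes and discard the supernatant. This removes most soluble cytoplasmic protein.
4. Disperse the nuclei thoroughly in 200 µL of 0.2 M sulfuric acid and rotate for 2 hours.
5. Remove debris at 16,000 × g for 10 minutes, retaining the supernatant.
6. Add trichloroacetic acid to 25%, leave for at least an hour, and repeat the spin.
7. Rinse the precipitate twice with cold acetone, dry it in air and dissolve it in water. At this scale, much of it may form a film on the tube wall.

A small aliquot is then examined on a 15% SDS gel. Strong core histone bands without evident breakdown products indicate that the material is ready for derivatization and digestion.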